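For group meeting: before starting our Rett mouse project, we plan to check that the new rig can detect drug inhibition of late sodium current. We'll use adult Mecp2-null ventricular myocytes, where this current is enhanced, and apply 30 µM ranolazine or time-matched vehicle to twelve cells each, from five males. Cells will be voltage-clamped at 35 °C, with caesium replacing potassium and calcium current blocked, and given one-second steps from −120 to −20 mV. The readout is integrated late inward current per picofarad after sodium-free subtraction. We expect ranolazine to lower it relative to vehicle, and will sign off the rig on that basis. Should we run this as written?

Will the drug reach the channels? Ranolazine is soluble at 30 µM, and continuous perfusion should replace what the tubing takes up. That concentration is above the usual half-blocking range for late sodium current, so a modest loss would still leave an effect.

Could the protocol hide the block? Ranolazine favours channels that have opened or inactivated, and holding at −120 mV lets some block recover between pulses. But repeated one-second steps to −20 mV give it ample opportunity to bind. I would expect partial inhibition, which is enough for this check.

What else ends up in the integral? Caesium suppresses potassium currents, and calcium current is blocked. Sodium-free subtraction removes stable background that does not depend on sodium. Removing sodium also changes sodium-calcium exchange, so some exchanger current could remain in the difference. With calcium entry blocked, I expect that to dilute the percentage inhibition at worst. The enhanced late current helps here.

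Could cell loss or rundown mimic a drug effect? Recording at 35 °C may favour sturdier cells, but that applies to both arms. The time-matched vehicle covers drift. Twelve cells per arm from five males is reasonable for a large effect, although cells from one heart are not independent.

Might the Mecp2-null current itself resist ranolazine? That would make a good rig look bad. But the mutation removes a transcriptional regulator and leaves the sequence of the channel's drug-binding site intact. Ranolazine also inhibits several sodium channel isoforms, so a shift among them is unlikely to abolish block. I see no specific reason to expect resistance.

I am fairly confident that ranolazine will lower the integrated current relative to vehicle. Run it as written, and sign off the rig if it does.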